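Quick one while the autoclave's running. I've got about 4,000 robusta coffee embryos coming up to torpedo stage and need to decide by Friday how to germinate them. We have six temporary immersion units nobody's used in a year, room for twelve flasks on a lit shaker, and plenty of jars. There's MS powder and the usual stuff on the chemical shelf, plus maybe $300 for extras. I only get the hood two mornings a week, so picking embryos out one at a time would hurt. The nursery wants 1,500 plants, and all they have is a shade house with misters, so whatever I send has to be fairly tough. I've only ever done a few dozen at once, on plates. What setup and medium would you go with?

I'd use the temporary immersion units, then sow the green embryos directly into nursery trays. This works well for robusta and lets you transfer in bulk.

- Before Friday, run the units with water, check timers and seals, and autoclave them. Spend the money on new vent filters, tubing and plastic sheeting.
- Use half-strength MS with vitamins and 30 g/L sucrose at pH 5.7. Hormones are optional, but about 0.25 mg/L BAP can help cotyledons develop.
- Assuming one-litre units, spoon about 650 embryos into each, with 200 mL of medium. Immerse for five minutes twice daily at 26°C under modest light, shortening this if they turn glassy.
- Change the medium every three weeks. Expect open green cotyledons in roughly two months.
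- Rinse and sow on pasteurised coir under plastic tunnels in the shade house. Vent gradually once true leaves appear.

You need 38% to become plants, which is plausible but not assured, so send a trial of 100 early. If the nursery can't manage them, wean them in covered trays yourself until they have two or three leaf pairs.

Keep about 500 of the green embryos in jars of hormone-free agar medium as insurance, since they make sturdier transplants for extra hood time. Use the shaker only if the units fail, because constant submersion encourages glassiness.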